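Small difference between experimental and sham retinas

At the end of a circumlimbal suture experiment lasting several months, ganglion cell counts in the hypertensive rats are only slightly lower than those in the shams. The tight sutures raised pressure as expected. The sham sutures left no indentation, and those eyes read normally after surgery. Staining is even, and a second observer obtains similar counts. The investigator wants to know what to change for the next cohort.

Suspect that the shams became hypertensive. A loop lying against the eye seems to tighten with time, and pressure can reach 20 mmHg or more by weeks three to five. The resulting cell loss brings the groups closer together. Look for this rise in any later pressure records. Without them, the shams cannot be assumed to have stayed normal.

For the next cohort, make these changes.

1. Leave sham loops very loose, with gaps still visible over the conjunctiva after the final throw. Neither forceps clearance nor a normal two-minute reading proves adequate slack.
2. Establish the fit from photographed pilot eyes followed for five weeks or more, as there is no standard gap.
3. Check all groups weekly until the endpoint, awake and at the same time of day.
4. Specify in advance that at least 80% of each sham's readings must be under 20 mmHg, provided that suits your baselines. Inspect trends and report failures.
5. Include spare rats, because loose loops sometimes raise pressure too.

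Using older rats will not solve the problem, and alternative knots are untested.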